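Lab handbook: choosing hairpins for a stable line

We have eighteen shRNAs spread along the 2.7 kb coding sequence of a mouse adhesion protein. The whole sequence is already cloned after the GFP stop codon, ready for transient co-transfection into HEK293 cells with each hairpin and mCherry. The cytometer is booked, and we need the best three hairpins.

1. Replace the long reporter with separate reporters carrying native fragments of about 400–650 bp. Inserts of 1.5–3 kb can understate knockdown, and sites far from GFP tend to look weaker, so sharing one reporter does not ensure fairness.
2. Clone each fragment in sense orientation directly after GFP's stop codon, in one backbone. Keep sites near GFP, with a few dozen flanking bases for context. Let neighbours share a site as a cross-check.
3. Transfect each hairpin with its own fragment and mCherry. Include empty-vector and non-targeting controls for every fragment, because baseline brightness varies.
4. At 48 hours, multiply percent positive by geometric mean fluorescence for green (G) and red (R). Percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where zero marks that fragment's empty-vector control.
5. Favour knockdown above about 75% with R/R₀ near one, since hairpins can shift fluorescence nonspecifically.
6. Plot knockdown against distance from GFP, and retest weak distant sites closer in. The size range rests on limited evidence.
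7. Confirm finalists on the native transcript, which may fold differently.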